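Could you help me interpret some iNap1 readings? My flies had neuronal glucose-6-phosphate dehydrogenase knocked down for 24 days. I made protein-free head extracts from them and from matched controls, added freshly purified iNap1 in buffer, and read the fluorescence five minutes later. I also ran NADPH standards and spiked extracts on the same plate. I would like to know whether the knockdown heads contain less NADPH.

You can use your standard curve as usual. Sensors may go dark when they sit inside tissue through days or weeks of disturbed redox metabolism. Yours was added fresh to the extracts, so it never had that exposure.

Subtract extract-only blanks, confirm spike recovery, and convert readings within the curve's unsaturated range to NADPH. Correct for dilution, divide by the amount of tissue extracted, and compare genotypes across independent preparations. A lower value then means less NADPH in whole heads, and you need no age-by-age sensor testing.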